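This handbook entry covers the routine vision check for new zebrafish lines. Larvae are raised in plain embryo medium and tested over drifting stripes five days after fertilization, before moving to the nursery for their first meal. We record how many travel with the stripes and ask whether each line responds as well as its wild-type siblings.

A hasty score can mistake stillness for blindness. That happens in feeding Xenopus tadpoles, which often stop swimming when full and are therefore fasted for about 24 hours before pattern tests. These larvae have never eaten, so proceed normally.

1. Test on the scheduled day, because there is no meal to wait out.
2. Run wild-type siblings alongside each line, because they show the response to expect at this age.
3. Compare the fractions following, then start nursery feeding on time, since delaying it would gain nothing.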